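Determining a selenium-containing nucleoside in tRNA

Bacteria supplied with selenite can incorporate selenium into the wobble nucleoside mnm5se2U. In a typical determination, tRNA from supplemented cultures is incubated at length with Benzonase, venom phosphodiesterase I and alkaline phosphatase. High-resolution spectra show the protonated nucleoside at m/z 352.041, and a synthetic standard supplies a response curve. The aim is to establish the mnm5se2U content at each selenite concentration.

The peak at 352.041 may represent only part of that content. Some mnm5se2U remains joined to the neighboring uridine, and breaking this dinucleotide apparently yields both free nucleoside and an unidentified product 154 Da heavier. Prolonged digestion can thus look complete while the assay still reads low. A nucleoside spike misses the shortfall because it is never cut out of RNA.

Plot m/z 506.0 ± 0.2 across the full run, along with 658.066 for the dinucleotide. A genuine candidate shows selenium's isotope pattern, gives modified-base fragments and is missing from an enzyme-only blank. Narrow the window once its mass is measured.

For the three forms, total = A₁/R₁ + A₂/R₂ + A₃/R₃, where A is area and R is response factor. The standard supplies only the free form's R, and borrowing it for the others gives a semiquantitative result.

Knowledge of the heavier product is qualitative and supports no fixed correction. Test whether the total is stable across enzyme doses and incubation times, and rely on ordinary calibration only when both extra forms are negligible.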